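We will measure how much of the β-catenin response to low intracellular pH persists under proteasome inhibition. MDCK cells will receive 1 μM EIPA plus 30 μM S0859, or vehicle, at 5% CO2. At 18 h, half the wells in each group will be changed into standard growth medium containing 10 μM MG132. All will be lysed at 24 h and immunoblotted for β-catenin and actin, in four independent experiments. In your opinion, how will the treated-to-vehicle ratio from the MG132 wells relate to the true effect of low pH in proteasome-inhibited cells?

The blot reports total β-catenin at 24 h, which is the amount present at 18 h plus synthesis and minus loss over the last six hours. Interpreting the ratio requires knowing the pH during each period.

As written, the MG132 arrives in standard growth medium, so the change also removes EIPA and S0859. Their inhibition is largely reversible, and cells in bicarbonate medium should recover their pH within minutes to tens of minutes. Residual drug is unlikely to sustain acidification for six hours. The two MG132 groups therefore spend nearly all their proteasome-inhibited time at similar, normal pH.

A difference can still appear, because β-catenin gained during the first 18 h is carried forward and MG132 protects it. Even if low pH had no effect at all under proteasome inhibition, illustrative starting levels of 1.4 and 1.0, each gaining 1.0, would give a ratio of 1.2. That could be mistaken for half the response persisting. Conversely, a real proteasome-independent effect would stop operating after washout, and the shrinking ratio could be mistaken for proteasome dependence.

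The ratio will therefore not measure the intended effect. It will most likely lie nearer 1 than the ratio without MG132, understating any continuing action of low pH while retaining a remnant of the pretreatment. MG132 should be added to the existing medium, or supplied with fresh EIPA and S0859, with matched handling of all wells and pH confirmed at 24 h. An 18 h lysate is also needed, so that accumulation during MG132 can be separated from the inherited difference.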